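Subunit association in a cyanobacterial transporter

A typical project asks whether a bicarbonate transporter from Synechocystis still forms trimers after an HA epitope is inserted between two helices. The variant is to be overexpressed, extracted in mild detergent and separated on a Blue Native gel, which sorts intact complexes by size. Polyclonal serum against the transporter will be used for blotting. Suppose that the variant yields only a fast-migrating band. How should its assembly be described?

A native blot displays only the forms that its antibody detects. In the overproduced, c-Myc-tagged bacterial channel P66, antiserum misses one mutant's full-size complex that anti-tag reveals, while anti-tag misses another mutant that antiserum detects. It is unsettled whether this transporter behaves similarly, but if it does, an intact trimer could be scored as lost.

First confirm that the variant reaches the membrane and dissolves in the detergent. Then prepare two native blots from the same extracts, each including equally expressed, untagged wild type and a strain lacking the transporter. Probe one with serum and the other with anti-HA.

A specific trimer band on either blot establishes some assembly, without excluding a partial defect. A blank lane is uninformative, and the first things to try are more antibody and longer exposure. Measure bicarbonate uptake separately with the same controls, since assembly and activity are different questions.

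Describe assembly or stability as probably impaired when both probes show only smaller forms and wild type assembles fully. Otherwise, state which forms each antibody detected.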